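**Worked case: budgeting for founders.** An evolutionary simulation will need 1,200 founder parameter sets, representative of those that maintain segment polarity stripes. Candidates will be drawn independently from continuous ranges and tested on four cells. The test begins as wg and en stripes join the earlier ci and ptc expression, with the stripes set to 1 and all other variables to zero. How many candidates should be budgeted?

Duplicate founders are no concern, since the ranges are continuous.

The budget depends on the acceptance rate, however, and this test adds an unintended hurdle: candidates must recover from the removal of regulators that ought to be present. A multistable system can be diverted for good during such a recovery. Here WG may trigger misplaced en before the repressor CN appears. At a rate near 0.6%, the search would consume 200,000 candidates, discard many valid founders, and possibly favor those that make CN quickly.

Correct the start before fixing the budget. For each candidate, use a root finder to obtain steady-state ci, CI, CN, ptc and PTC in a cell lacking EN and HH. Initialize every non-en cell with those levels, and zero them only in the en cell. Acceptance should rise about sixfold, suggesting some 35,000 candidates. Because rates vary with the model, pilot both starts on the same few thousand sets, then divide 1,200 by the fraction accepted from the equilibrated start.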